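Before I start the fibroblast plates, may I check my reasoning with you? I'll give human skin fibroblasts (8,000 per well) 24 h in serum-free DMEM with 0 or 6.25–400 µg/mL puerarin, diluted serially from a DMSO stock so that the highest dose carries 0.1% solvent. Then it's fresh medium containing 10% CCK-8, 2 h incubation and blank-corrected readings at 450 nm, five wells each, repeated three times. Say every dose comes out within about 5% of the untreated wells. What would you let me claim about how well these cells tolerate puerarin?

Let me think about the solvent first, since your untreated wells lack it. DMSO peaks at 0.1% and falls with each dilution, to about 0.0016% at the lowest dose. Fibroblasts generally tolerate 0.1% for a day, and trouble usually starts nearer 0.5–1% or above. For it to mislead you with a flat result, it would have to boost the signal by just enough to cancel puerarin toxicity at each affected dose, which is implausible at those levels.

Then there's the readout. You replace the medium before adding CCK-8, so little puerarin remains to react with the reagent. Five wells in each of three runs should reveal any substantial loss, and differences of about 5% are ordinary scatter for this assay.

So I'd let you claim that these fibroblasts tolerate puerarin well under your conditions: concentrations from 6.25 to 400 µg/mL caused no appreciable loss of viability, measured as CCK-8 metabolic activity, after 24 hours in serum-free DMEM.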